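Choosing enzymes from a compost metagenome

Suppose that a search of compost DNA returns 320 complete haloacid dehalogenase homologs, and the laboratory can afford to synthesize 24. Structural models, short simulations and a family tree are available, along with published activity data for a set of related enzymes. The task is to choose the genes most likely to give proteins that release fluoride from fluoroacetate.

Base the choice on whole sequences of assayed enzymes. A snug halide pocket seems suited to fluorine, but simulated pocket sizes overlap between defluorinators and nondefluorinators, so a cutoff can discard good candidates. The two kinds also intermingle on the tree. Even matching active sites can behave differently, because the C-terminal tail contributes to specificity.

1. Build a structure-aware alignment of the candidates with confirmed positives and negatives, preserving both termini.
2. Remove invariant columns and one-hot encode the remainder.
3. Fit a 1,000-tree random forest to the labeled enzymes, tuning it by cross-validation.
4. Test it on entire withheld clusters, since near-duplicates flatter accuracy. Compare it with copying the nearest homolog's label, and choose for diversity if both do poorly.
5. Order about twenty varied high scorers, preferably above 0.8, and four with lower probabilities.

Few predictions of this kind have been checked at the bench. Assay every pick for fluoride release, running chloroacetate in parallel to tell inactive protein from enzymes that only dechlorinate. Confirm hits with purified protein and ion chromatography, then retrain.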